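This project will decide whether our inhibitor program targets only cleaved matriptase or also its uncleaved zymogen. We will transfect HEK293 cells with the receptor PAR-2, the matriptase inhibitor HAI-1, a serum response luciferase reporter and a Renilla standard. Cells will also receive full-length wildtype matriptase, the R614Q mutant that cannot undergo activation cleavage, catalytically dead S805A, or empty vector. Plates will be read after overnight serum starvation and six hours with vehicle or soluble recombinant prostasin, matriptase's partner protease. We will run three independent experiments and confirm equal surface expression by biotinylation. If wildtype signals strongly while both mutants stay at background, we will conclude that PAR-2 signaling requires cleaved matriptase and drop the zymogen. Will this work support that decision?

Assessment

An activation-site mutant is normally treated as an inactive protease, because most trypsin-like zymogens have negligible activity. Matriptase is an exception. Its zymogen has enough intrinsic activity to initiate its own activation and to promote activation of prostasin, so the question is whether this assay gives R614Q a chance to show that function.

Poor delivery to the membrane could silence either mutant, but coexpressed HAI-1 supports trafficking and biotinylation checks the outcome. Direct stimulation of PAR-2 by added prostasin is also covered, since it would appear with S805A and empty vector. Neither undermines the comparison.

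Sensitivity is more troublesome. The zymogen is much less active than the cleaved enzyme, and overexpressed HAI-1 restrains both matriptase and prostasin. Strong wildtype signaling shows that the reporter detects a highly active protease, while leaving open whether weaker activity would rise above background.

The form of prostasin matters most. In epithelia it is made as a membrane-anchored precursor alongside matriptase, where a little zymogen activity can be amplified by activating a second protease. Here no anchored precursor is transfected. If the soluble prostasin is already active, it bypasses that step and simply cleaves wildtype matriptase, which then cleaves PAR-2. If it is a precursor, it still lacks the local concentration that anchoring provides. Strong wildtype signal with silent mutants could therefore arise whether or not the zymogen initiates signaling in tissue. A drug selective for cleaved matriptase might leave that initiating activity running.

The predicted result would show that cleavage is needed for detectable signaling in this reconstituted system, but it would not justify dropping the zymogen. That limitation is close to certain, although the zymogen's importance in the target disease remains open. Base the program decision on an endogenous R614Q knock-in, compared with wildtype and catalytically dead counterparts, in relevant epithelial cells with native prostasin and inhibitors, measuring PAR-2 signaling and the disease-relevant output. Until then, keep both forms as targets.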